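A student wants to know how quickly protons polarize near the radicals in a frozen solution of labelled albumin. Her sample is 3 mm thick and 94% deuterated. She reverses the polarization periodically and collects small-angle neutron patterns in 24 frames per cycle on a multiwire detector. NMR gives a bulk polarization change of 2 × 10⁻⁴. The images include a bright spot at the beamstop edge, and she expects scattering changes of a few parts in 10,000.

Subtract the time-dependent part of an identically cycled solvent blank, and do not normalize by the bright spot.

**1. Why is the spot a poor monitor?**

For this sample, ΔT/T ≈ 0.1ΔP, so transmission should change by only 2 × 10⁻⁵. Wire-detector pixels can themselves vary in step with the frames by around 7 × 10⁻⁴, with a different phase in each row. Dividing by the spot would write that variation into every Q value.

**2. Why is removing the cycle average insufficient?**

It removes only what stays constant. The spot's modulation repeats every cycle and travels along the wires into the low-Q data, where it can rival or cancel the signal and distort the time constant.

**3. What should she fit?**

She should record solvent with the same microwaves, trigger, framing, geometry and beamstop, to similar precision. After putting both runs on one scale, she fits [I − cycle mean](albumin) − [I − cycle mean](solvent). This requires the detector to repeat its behaviour. Since the pattern is known from only one instrument, her blank must establish its size on hers.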